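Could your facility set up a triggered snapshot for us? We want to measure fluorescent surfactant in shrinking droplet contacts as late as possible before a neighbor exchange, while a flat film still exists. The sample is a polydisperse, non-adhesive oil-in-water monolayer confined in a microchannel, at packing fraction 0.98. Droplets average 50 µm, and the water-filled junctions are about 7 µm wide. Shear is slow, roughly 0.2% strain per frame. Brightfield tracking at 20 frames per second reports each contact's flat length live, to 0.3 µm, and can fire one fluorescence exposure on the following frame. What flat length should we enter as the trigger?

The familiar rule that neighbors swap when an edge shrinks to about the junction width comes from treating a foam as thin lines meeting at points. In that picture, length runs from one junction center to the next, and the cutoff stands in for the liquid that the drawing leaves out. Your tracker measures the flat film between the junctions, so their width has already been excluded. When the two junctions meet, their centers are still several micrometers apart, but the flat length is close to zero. For a trigger, though, the film has to survive a further 50 milliseconds after the reading. The imposed strain moves neighboring droplets only about 0.1 µm per frame, which would leave plenty of time if each contact kept that pace until its junctions met. Need it do so? A packing can be loaded slowly and still rearrange suddenly, and none of your numbers tells me when the sudden part starts.

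Here I have to rely on observation. In dense, confined emulsions, even non-adhesive ones, a flat roughly one junction width long can vanish between consecutive frames at your frame rate. The mechanism is unknown, and the evidence is thin enough that this length is only an order of magnitude. It does make waiting for a very short flat a real risk.

Please record about thirty exchanges in brightfield first and plot flat length against time for each. Set the trigger about 1 µm above the lengths at which most begin their rapid drop. As an empirical starting value, enter 9 µm, somewhat above your junction width, and lower it only if those traces allow.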